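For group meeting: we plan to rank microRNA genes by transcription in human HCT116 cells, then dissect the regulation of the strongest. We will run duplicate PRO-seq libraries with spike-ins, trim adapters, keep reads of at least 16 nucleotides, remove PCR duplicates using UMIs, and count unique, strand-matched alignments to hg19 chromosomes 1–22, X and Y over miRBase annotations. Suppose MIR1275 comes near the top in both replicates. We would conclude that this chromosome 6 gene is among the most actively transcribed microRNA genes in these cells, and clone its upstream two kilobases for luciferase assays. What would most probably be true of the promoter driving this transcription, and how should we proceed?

PRO-seq reports engaged polymerase, so mature microRNA stability should not normally drive this ranking. But a miRBase annotation covers only about 80 bases, and one stack of misassigned reads could dominate it. Before inferring a promoter, I need to believe that the reads came from chromosome 6.

UMIs deal with PCR amplification, and duplicates deal with sampling noise, but neither catches reproducible misalignment. Does unique mapping? It only means unique within the supplied reference. This one omits mitochondrial DNA, unplaced contigs, complete ribosomal repeats and, as described, the spike-in genome. Those sources can yield abundant RNA, and a fragment of 16 or 17 nucleotides can easily find a single chance match elsewhere when its true origin is missing.

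Mature miR-1275 is itself annotated at only 17 nucleotides, which makes me more suspicious. A short fragment from another source could both resemble that microRNA and pass this filter. I cannot identify the source with certainty, but I think a top ranking is more likely to reflect misassigned reads than exceptional transcription, though experiments disagree on whether miR-1275 has a source outside its annotated gene. Even with real transcription, the primary transcript could start far beyond the upstream two kilobases.

My expectation, with moderate confidence, is therefore that the promoter producing these reads is not upstream of MIR1275 at all. It may belong to a mitochondrial, ribosomal or spike-in transcription unit, in which case the luciferase construct would test unrelated DNA.

I would hold the cloning and realign to a complete reference containing all those sequences, reranking with reads of at least about 25 nucleotides. Then I would inspect the locus for continuous, strand-matched coverage extending beyond the hairpin and back to a start site. If the signal is a narrow stack that disappears, we should drop MIR1275. If broad transcription survives, we should clone around the start site it identifies.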